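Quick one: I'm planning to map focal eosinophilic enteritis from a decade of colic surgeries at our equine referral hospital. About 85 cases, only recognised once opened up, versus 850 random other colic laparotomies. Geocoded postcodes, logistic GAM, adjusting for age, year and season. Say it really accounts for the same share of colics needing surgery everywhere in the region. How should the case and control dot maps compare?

The density of dots on either map reflects where horses live, how often they develop surgical colic, and how likely they are to reach this hospital and be operated on. Randomly chosen colic laparotomies carry all of those influences, so if eosinophilic enteritis is a constant share of surgical colics, they cancel in the comparison provided both groups are referred alike.

The main concern is that distance could filter the groups differently. However, the lesion is recognised only at surgery, so neither owners nor referring vets can send a horse further because it has this diagnosis. Any difference must act indirectly through presentation, for example if horses with rapidly deteriorating strangulations are more often euthanased than sent on a long journey. That could raise the case share slightly at the edge of the catchment, but doubling the apparent odds would require losing half the distant controls while losing none of the cases. Both groups present as acute colic needing surgery, and the controls include many non-strangulating lesions, so an imbalance that large is unlikely.

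The two maps should therefore show the same geographical pattern, with about one case dot for every ten control dots. Both should be dense in horse-keeping areas and near the hospital or its main referring practices, and thin out with distance. The 85 cases will look patchier by chance, but their apparent clusters should generally sit on concentrations of controls. The adjusted GAM surface should be essentially flat, with spatial odds ratios near one and wide uncertainty at the sparse margins. Cases should make up about 9% of sampled horses throughout, a figure set by your sampling ratio and not the true share of surgical colics.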